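To compare a protein's toxicity between cell lines, researchers divide survival by that of cells expressing a harmless tag. But the tag can itself kill cells with poor protein quality control, so their vulnerability disappears from the ratio.

To test whether a compound reduces the histone marks caused by Chlamydia, researchers supply it in fresh medium. Refeeding alone partly lowers those marks, possibly by replenishing enzyme cofactors, leaving less to reduce. Each control does some of the treatment's work.

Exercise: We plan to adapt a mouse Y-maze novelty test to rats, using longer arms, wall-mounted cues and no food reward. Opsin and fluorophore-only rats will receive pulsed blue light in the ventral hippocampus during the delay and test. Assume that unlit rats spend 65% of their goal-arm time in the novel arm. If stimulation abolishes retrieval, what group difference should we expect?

Solution: These controls also receive something potentially active, whose effect would be subtracted from the treatment's. Light matches the tag or fresh medium, and preference is the signal being depleted. The tempting answer, 15 points, may therefore be much too large.

In mice, delay-and-test light can send opsin-free controls to 50%, probably by distracting them, whereas sample-phase light does not. In rats this is only a suspicion, but plan for a difference of 0–5 points. No change of denominator recovers an absent preference, so pilot tethered, opsin-free rats unlit, lit during sampling, and lit during delay and test. Continue only if the last group clearly beats chance, and calculate power from its mean.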